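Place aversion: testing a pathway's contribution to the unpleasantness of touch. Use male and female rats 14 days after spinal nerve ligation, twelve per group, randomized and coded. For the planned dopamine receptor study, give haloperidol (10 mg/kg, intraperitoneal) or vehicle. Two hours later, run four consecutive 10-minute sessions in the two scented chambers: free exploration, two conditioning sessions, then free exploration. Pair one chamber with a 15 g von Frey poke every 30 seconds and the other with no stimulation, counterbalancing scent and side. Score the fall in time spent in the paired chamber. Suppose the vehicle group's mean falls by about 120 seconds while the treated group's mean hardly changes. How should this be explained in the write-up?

I need to ask what separates these groups besides how unpleasant the poke feels. The score requires a rat to explore, learn the pairing and walk away. Haloperidol produces catalepsy in rats at roughly 0.5 to 1 mg/kg, so 10 mg/kg should leave them profoundly immobile at two hours and throughout the 40-minute procedure.

Would subtracting the first session cancel that, since both are run under drug? It would not, because immobility removes the means of expressing a change. A rat that stays where it is placed gives much the same score twice, or arbitrary extremes that average toward no change. That could easily erase the whole 120 seconds with unpleasantness intact. Counterbalancing scent and side does not help, and impaired learning at this dose could add to the failure.

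I would write that vehicle rats avoided the paired chamber, while the haloperidol result most likely reflects motor impairment and cannot establish a role for dopamine receptors in the unpleasantness of touch. I would report chamber crossings and distance moved, then redesign with a much lower dose shown to spare locomotion, or a local infusion. Conditioning under drug and testing after washout, with a nonpainful aversive cue as a learning control, would separate these explanations.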